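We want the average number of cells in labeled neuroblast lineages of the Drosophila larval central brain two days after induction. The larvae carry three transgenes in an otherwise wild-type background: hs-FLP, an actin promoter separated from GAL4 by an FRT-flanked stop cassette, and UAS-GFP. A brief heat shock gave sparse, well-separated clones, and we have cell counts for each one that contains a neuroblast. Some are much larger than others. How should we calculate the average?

Begin with what makes a cell green. In MARCM, GFP appears when GAL80 repression ends, and central brain neuroblasts can reach that state by two routes. Recombination can remove tub-GAL80 and make the lineage homozygous, or the intact transgene can fall heritably silent in a lineage that stays heterozygous. If a fraction f takes the second route, the observed mean is (1 − f) × mutant + f × control. That mixture is why such experiments need an independent genotype check.

These larvae, however, carry no GAL80. A cell turns green because FLP excises the stop cassette and allows GAL4 expression. There is no repressor to silence, and GFP is not being used to distinguish homozygotes from heterozygotes. Every labeled neuroblast lineage belongs to the wild-type population being measured, so the mixture reduces to a single term.

The ordinary estimate therefore follows. Add the cell counts and divide by the number of neuroblast clones, keeping both large and small ones. Show the distribution, and obtain a confidence interval by resampling whole brains, since clones from one animal are not independent.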